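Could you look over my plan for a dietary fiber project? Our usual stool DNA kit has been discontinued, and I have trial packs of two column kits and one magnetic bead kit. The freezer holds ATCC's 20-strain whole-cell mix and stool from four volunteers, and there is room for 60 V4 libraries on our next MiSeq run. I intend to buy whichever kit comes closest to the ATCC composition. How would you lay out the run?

Add a whole-cell mock from another supplier, such as Zymo. ATCC's mix can return 30% or more *Bacillus* where about 6% is expected, even with kits that handle other material well. Your closest match could simply be the kit that recovers *Bacillus* worst.

With each kit, extract both mocks in duplicate, a blank and an aliquot from each volunteer. Sequence matching DNA standards too, to reveal errors arising after extraction.

Calculate expected shares by multiplying cell fractions by 16S copy numbers and normalizing to one. Then compare observed with expected by genus. Agreement within threefold is a reasonable target for cells.

The pattern across mocks decides what counts. If all three kits badly skew one mock in the same way while recovering the other, report the skewed one but leave it unscored. A kit that alone fails both is suspect.

Choose using the interpretable mock, clean blanks and convenience, confirming that volunteers differ much more than kits do. The *Bacillus* excess is unexplained and sparsely documented, so check it by qPCR if it appears.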